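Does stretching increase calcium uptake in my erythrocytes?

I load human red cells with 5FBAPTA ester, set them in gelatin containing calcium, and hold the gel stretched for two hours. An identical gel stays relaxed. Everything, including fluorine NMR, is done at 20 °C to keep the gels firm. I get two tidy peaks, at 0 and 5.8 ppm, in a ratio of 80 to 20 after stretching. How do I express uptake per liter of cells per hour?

Best answer: What stands out is that you record at 20 °C in cells packed with hemoglobin. At that temperature a third signal, near 7.3 ppm, spreads into the baseline. It is attributed to calcium-bound chelator attached to protein, and leaving it out loses roughly a third of the chelated calcium. If it were half the size of your 5.8 ppm peak, your 20% bound would become 30/110, or 27%.

You can still stretch at 20 °C, but change the readout.

1. Make the hemoglobin diamagnetic with carbon monoxide, then load about 4 mmol of ester per liter of cells for 100 minutes at 37 °C.
2. Reserve a starting sample, and incubate the stretched and relaxed gels as before.
3. Free the cells from the gelatin and wash every sample in calcium-free saline. Escaped chelator interferes near 5.5 ppm, and leftover outside calcium would bind indicator once the cells break.
4. Lyse by freezing and thawing, which may double your signal-to-noise ratio.
5. Acquire fully relaxed spectra at 37 °C. Fit F at 0 ppm, B at 5.8 ppm and the broad P at 7–7.5 ppm. This step matters most, so make sure automatic baseline correction leaves P intact.
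6. Spike the lysate with a known amount of 5FBAPTA potassium salt to calibrate the areas and obtain C, the total chelator per liter of cells.
7. Compute f = (B + P)/(F + B + P). Subtract the starting f × C from the final f × C, divide by two hours, and compare the gels.

This gives net uptake, so exported calcium is not counted.

The protein assignment is indirect and the size of P is poorly established, so use your own fitted area. Confirm that the three peaks account for the load and that an ionophore makes P grow. Running one lysate at both temperatures will show what you were missing. Meanwhile, describe your 20% as a probable minimum.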